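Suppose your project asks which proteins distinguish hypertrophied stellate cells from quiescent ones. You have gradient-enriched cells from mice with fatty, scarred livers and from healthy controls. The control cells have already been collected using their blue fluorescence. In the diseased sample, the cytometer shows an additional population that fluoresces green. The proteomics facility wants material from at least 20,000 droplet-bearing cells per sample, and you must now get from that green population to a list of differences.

Your protein list will describe whatever lands in the tube. If you choose the most granular green events, on the reasonable assumption that droplets scatter light, you will mostly get opaque cells without distinct droplets. They are brightly fluorescent, so reanalysis will look reassuring. We do not know whether they are dead or damaged by sorting, but their proteins could be misread as a signature of hypertrophy. You need to cap side scatter and take the medium band.

Here is how. Fit a 100 µm nozzle and run at about 25 psi. Gate out debris with logarithmic forward and side scatter, and discard doublets. A SYTO16-stained aliquot will reveal the cell cloud if it is unclear.

Then make a plot with logarithmic green fluorescence, using 488 nm excitation and roughly 513/26 emission, and linear side scatter, which spreads the bands apart. Prefer scatter from the 561 nm laser to avoid possible droplet fluorescence excited at 488 nm. Keep only events brighter than the healthy controls and the dim population.

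Before committing your sample, collect a little of the medium and high bands. Look at 100–200 cells from each under phase contrast and green fluorescence, and classify them as intact, opaque or non-fluorescent. The number with fluorescence confined to droplets, divided by the total, is your intact fraction, f. Set the cap where opaque cells become dominant, and try a lower cap if contamination stays heavy. Trust your microscope here, because the evidence covers only one diet model and instrument, and channel values do not transfer.

With measured recovery r, sort at least 20,000/(f × r) medium-band events. Since f is typically around one half, plan on 40,000–60,000 before handling losses.

Finally, inspect the product and lyse it the same day, as the opaque fraction grows in culture. Your lysate will still include opaque cells, so report f for every sample and consider it when interpreting the differences.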